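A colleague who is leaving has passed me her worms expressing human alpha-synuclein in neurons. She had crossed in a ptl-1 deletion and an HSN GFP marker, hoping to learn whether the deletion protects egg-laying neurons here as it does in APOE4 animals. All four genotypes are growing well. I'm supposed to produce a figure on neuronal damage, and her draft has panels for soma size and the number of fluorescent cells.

A quick version of that figure could make a protective deletion look harmful. Without ptl-1, HSN somas appear bigger and dimmer even though bagging doesn't rise, so I might report swelling and loss that have nothing to do with injury. I could also pass every unbroken axon as healthy.

In APOE4 worms, a telling sign is a wandering proximal axon, which looks like a wiring error but grows more frequent in adults. That knowledge comes from one lab and may not carry over to synuclein. Behavior will have to decide.

I'll therefore split each genotype at mid-to-late L4. One half stays fertile for bagging counts. The other goes onto FUdR for microscopy, which spares me from choosing between larva-distorted neurons and throwing out the worst mothers. Adult day 3 and 80–100 worms per genotype are my starting points.

Controls will teach me the two acceptable courses from soma to vulval muscles: straight down to the ventral side, or headward and then down through a right angle. On coded images, I'll count an axon as abnormal if it adds another such corner, takes an unusual course near 45°, or hooks headward. That count over all axons scored goes into a chi-squared comparison. I'll also trace each path to look for elongation.

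Classical degeneration deserves its own blinded panel, covering blebs, beading and absent processes or cells. It is variable even with APOE4, so I can't assume it will be present or absent. Wherever fluorescence is missing, I'll switch to DIC and hunt for the soma.

Then comes the deciding check. Does each readout line up the genotypes roughly as bagging does, with the deletion alone resembling control? If not, I can't present it as a marker of dysfunction.

To date the changes, I'll add L4 and day 1 images and record soma distances to the vulva and nerve cord. Bends in larvae or shifted somas would point toward development. If the bends arrive later, my legend will say age-related axon dysmorphia and make no claim that they show death.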